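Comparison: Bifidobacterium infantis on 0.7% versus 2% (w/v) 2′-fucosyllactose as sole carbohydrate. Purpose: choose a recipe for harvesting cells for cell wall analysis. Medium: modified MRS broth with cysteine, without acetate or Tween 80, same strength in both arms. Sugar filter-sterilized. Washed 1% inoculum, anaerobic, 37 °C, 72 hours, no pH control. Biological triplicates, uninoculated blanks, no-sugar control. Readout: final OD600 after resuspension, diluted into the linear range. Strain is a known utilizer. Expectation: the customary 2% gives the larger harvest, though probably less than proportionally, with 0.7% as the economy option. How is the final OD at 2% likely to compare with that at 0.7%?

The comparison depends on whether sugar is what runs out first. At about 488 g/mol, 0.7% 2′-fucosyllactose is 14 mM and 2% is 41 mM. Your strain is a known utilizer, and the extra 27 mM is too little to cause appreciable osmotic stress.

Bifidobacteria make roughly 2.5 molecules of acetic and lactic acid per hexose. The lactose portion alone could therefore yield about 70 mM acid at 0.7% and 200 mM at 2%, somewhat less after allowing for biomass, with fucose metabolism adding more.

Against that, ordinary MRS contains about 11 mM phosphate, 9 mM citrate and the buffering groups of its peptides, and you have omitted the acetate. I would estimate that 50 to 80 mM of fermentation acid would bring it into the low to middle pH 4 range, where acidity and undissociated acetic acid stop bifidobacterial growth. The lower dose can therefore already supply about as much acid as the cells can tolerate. That removes most of the reason to expect a gain at 2%, but leaves open whether the higher dose could actually reduce your harvest. An upper limit on growth does not ensure that both cultures reach it.

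Stoichiometry goes no further than this, and the rest is purely empirical. With B. infantis in MRS lacking acetate and Tween 80, yield on this sugar tends to be highest somewhat below 1% and to slip thereafter, so that the customary 2% can sacrifice close to half the attainable density. There is no established mechanism, and the behaviour has been too little explored to treat that size as a constant for your strain and substrate batch.

I would accordingly expect 2% to give a substantially lower final OD than 0.7%, reversing your expectation. Use 0.7% as the starting recipe for the cell wall work. When you run the comparison, include 0.4, 1 and 1.5% under otherwise identical conditions and let everything go the full 72 hours, since an early plateau may be followed by further growth. Those few additional points will reveal any downturn before you commit to large cultures.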